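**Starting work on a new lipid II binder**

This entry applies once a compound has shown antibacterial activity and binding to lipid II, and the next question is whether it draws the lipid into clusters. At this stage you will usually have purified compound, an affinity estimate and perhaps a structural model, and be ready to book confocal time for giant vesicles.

1. Use lysine-labelled lipid II only if membrane data show that the stem is uninvolved, because that dye can mask clustering by stem-binding compounds. Micelle models and side-chain mobility do not qualify, since both can miss stem engagement.
2. Otherwise, click NBD-alkyne onto omega-azido lipid II and image at about 0.4 mol%. Labelling the tail's far end keeps the pentapeptide available.
3. Verify positives and negatives by atomic force microscopy with 1 mol% undyed lipid II, alongside bilayers containing none, because even a tail label may interfere.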